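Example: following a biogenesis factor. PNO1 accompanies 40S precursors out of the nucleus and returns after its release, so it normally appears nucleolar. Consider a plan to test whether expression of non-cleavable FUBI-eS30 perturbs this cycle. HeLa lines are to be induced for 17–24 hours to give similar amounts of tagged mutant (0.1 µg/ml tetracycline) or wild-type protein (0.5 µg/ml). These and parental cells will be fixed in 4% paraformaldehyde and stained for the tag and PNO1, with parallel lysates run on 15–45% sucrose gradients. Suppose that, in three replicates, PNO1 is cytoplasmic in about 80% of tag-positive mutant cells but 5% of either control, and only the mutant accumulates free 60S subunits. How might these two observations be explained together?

Consider a PNO1 molecule in an induced cell. It binds a precursor in the nucleolus, travels out with it, and is normally released during the final maturation steps around 18S-E cleavage. Its cytoplasmic stay is brief. If the particle carries uncleaved FUBI-eS30 and cannot finish maturing, PNO1 waits there. Over 17–24 hours, each round trip offers another chance of capture, so much of the pool can end up in the cytoplasm even while endogenous eS30 is available.

Could handling create that picture? Paraformaldehyde immobilises proteins within minutes, and all three lines experience the same fixation, so leakage is an implausible source of 80% against 5%. The tetracycline doses differ, but both are low, protein levels are matched, and the unaffected wild-type line receives more. During lysis, ribosome run-off or dissociation could enlarge the free subunit peaks, but dissociation would release 40S and 60S together and should affect the controls too.

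The two observations are therefore best explained by one defect in late cytoplasmic 40S maturation. Precursors carrying uncleaved FUBI-eS30 are exported but fail to release PNO1 efficiently, which prevents its return to the nucleolus. These immature particles cannot join 60S subunits productively, and the shortage of nuclear PNO1 may further slow new 40S production. Large subunits continue to be made and accumulate without partners, so no separate 60S defect is needed. This explanation predicts that PNO1 and the uncleaved fusion will co-sediment in the 40S region, together with increased 18S-E.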